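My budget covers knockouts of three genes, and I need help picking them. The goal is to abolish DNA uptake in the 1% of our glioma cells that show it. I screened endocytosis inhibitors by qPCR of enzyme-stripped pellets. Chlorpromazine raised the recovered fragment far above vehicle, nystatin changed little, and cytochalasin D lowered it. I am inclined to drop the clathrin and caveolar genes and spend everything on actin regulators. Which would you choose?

Keep all three pathways on your shortlist until you have measured membrane leakage. Chlorpromazine probably let DNA into damaged bystanders, and even nystatin's flat result could conceal inhibition.

Repeat the titrations in these glioma cells with labeled DNA and an impermeant dye. Multiply the newly permeable fraction by those cells' DNA brightness relative to normal uptakers, then divide by 0.01. That approximates the false addition to your treated-to-vehicle ratio, so 1% leakage at equal brightness masks complete blockade. The estimate is untested, so inspect the cells too. Choose genes where independent inhibitors lower uptake with negligible leakage.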